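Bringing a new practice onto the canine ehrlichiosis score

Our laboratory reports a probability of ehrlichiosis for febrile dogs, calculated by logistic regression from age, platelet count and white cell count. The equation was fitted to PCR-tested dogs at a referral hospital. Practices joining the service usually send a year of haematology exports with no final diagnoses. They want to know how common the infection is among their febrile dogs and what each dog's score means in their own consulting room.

These exports arise because nearly every sick dog gets a blood count, while few get PCR. The counts reflect infection, but also the analyser, the breeds, other local illnesses and how soon owners seek help. Expectation-maximisation and confusion-matrix inversion attribute any change in scores to prevalence, so they can turn modest differences between practices into large errors.

1. Check the age range. Exclude ages absent from training, because the score may rank those dogs badly and a prevalence correction leaves the ranking unchanged.

2. Measure prevalence, π, by PCR. This step matters most. Test consecutive eligible dogs, including low scorers, since selecting suspicious animals inflates the figure. For a 95% margin d, you need n = 3.84π(1 − π)/d². Planning with π = 0.5 and d = 0.10 gives 96 dogs.

3. Mark interim reports as uncalibrated. The mean score is only a rough guide to prevalence, because it is drawn towards the hospital's value. Check whether advice would change across plausible values. Keep expectation-maximisation for sensitivity analysis, as bootstrapping cannot expose its bias.

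4. Convert each probability p to q. Use logit(q) = logit(p) + logit(π) − logit(t), where t is the training prevalence and logit(x) = ln[x/(1 − x)]. This replaces the hospital's baseline odds with the practice's.

5. Compare calibration plots and deviance before and after conversion, ideally in separate PCR-tested dogs. Even a correct prevalence can worsen the fit. If probabilities remain off, fit a new intercept and slope on logit(p), or retrain.

6. Agree a cut-off with the practice, because the hospital's may give a different balance of missed infections and false alarms.

Repeat the sampling as tick seasons change. Support for this procedure comes from human dengue models, so rely on step 5 to establish whether it works in these dogs.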